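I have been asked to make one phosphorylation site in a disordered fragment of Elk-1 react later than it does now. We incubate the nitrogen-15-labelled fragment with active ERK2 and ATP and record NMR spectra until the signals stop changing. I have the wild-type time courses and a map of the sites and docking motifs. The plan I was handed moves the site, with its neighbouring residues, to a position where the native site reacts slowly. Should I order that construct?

The plan assumes that position controls rate, so I should recall when that assumption fails. It fails for JNK1 sites roughly 13 to 43 residues downstream of the D-motif, where spacing matters little. There, serine generally beats threonine, and flanking sequence can outweigh even that. Position counts mainly through orientation, since upstream sites are very slow. A site moved within that downstream range largely takes its rate with it.

My kinase, however, is ERK2, and my substrate is Elk-1. In this pair, position relative to the docking motifs does govern rates, and the sites compete. Moving the site is the right approach, and I have no reason to redesign around its acceptor residue. I will go ahead as follows.

1. I will exchange the target segment with the segment at the slow position, leaving the docking motifs and total length intact.

2. I will assign the shifted peaks using single alanine mutants. I will not treat their rates as those of the intact fragment, because removing a competing site can change the others.

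3. I will run the original and rearranged fragments side by side, with the same enzyme batch, concentrations, buffer and temperature, and repeat each reaction.

4. I will convert peak intensities to occupancies and follow the reactions long enough to see the slow sites level off.

5. I will compare the times to half occupancy. Where p(t) = 1 − exp(−kt) fits, that time is ln(2)/k. Where competition produces a lag, I will read it directly from the curve.

6. I will inspect the other sites too, since their timing may shift.

Results on what controls site order are mixed between laboratories, so the side-by-side run will be my check that position matters in this fragment. I expect the relocated site to react later, and I am ordering the construct as proposed.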